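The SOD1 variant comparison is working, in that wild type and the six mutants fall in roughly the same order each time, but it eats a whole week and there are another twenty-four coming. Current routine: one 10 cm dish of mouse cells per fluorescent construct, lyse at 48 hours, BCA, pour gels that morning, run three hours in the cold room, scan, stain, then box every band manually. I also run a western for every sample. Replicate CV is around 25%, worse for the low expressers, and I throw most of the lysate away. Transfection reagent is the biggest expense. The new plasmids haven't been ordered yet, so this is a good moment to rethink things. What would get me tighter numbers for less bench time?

I'd move to 12-well plates and normalize each activity band to its own fluorescence in the scan you already take. That removes the routine western, probably a major source of your scatter, and uses about one fifteenth of the reagent per transfection.

1. Settle the tag before ordering. I'd use tdTomato, keeping EGFP for imaging and westerns. On 7.5% Tris-glycine gels, SOD1-EGFP runs too close to mouse SOD1 for accurate densitometry, and host clearing would probably inflate your low expressers most. Separation may differ on your gels, so check that untransfected lysate shows no clearing at the fusion's positions, and keep your current tag if it passes. Then order all 24 as sequence-verified, transfection-grade DNA in the same backbone, with the same linker and tag as your controls.
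2. Transfect duplicate wells with about 1 µg DNA each, using a reagent master mix. Include wild type on every plate, and repeat on three separate days.
3. At 48 hours, lyse in the well with 50 to 60 µL of cold native buffer and spin. Replace the BCA with a fluorescence plate reading and load similar amounts of fluorescence. This should help the low expressers, whose bands are probably near background. Use six-well plates and minimal buffer for the dimmest.
4. Buy precast native gels (rechecking separation) or pour a week's supply, and run several together. Give each a four-point twofold dilution series from one pooled wild-type lysate, frozen in single-use aliquots.
5. Scan before staining, then keep staining time, illumination time and light box position fixed.
6. Use a Fiji macro to apply identical boxes to the aligned images. Read activity from the standard curve and divide by fluorescence, measuring the tagged dimer and monomer apart from any bands containing mouse SOD1. Mutants can be mostly monomeric, so report the dimer fraction separately.

While the plasmids are being made, try this on wild type and your six known mutants, with one last western to confirm that fluorescence tracks full-length protein. Load one lysate three times as well. If those lanes scatter, work on staining and quantification; if only separate wells scatter, look at culture and lysis. A CV of 10 to 15% is a reasonable target.

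Keep westerns for variants that smear or appear cleaved. For any too dim to reach the standard curve, report an upper limit on activity, since dividing two weak signals will stay noisy.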